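Stepwise centrifugation of infected leaf extracts is meant to collect host vesicles associated with pathogen proteins. It is tempting to keep only the fastest pellet, where small coated vesicles settle. Yet most recoverable cargo comes down in the preceding, slower spin, probably because plant vesicles retain their coats on reaching larger compartments.

More generally, a step intended to remove contaminants can remove the very class of material being sought.

Exercise

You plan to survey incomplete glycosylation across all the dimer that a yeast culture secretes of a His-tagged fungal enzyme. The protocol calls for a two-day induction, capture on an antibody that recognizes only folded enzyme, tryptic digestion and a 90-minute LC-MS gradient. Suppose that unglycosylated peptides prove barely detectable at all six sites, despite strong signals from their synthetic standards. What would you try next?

Solution

Find where material is rejected, and on what grounds. The antibody sorts by folding, as the centrifuge sorts by sedimentation, so the unbound protein is the counterpart of the slower pellet. If missing glycans accompany poor folding, the vacancies will collect there, and the yeast will seem more thorough than it is. Unlike that pellet, however, the unbound fraction should not simply become your preferred sample, because you need the whole population in its true proportions.

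Conformation- or glycan-dependent capture can inflate occupancy even far from the epitope, by about 20 percentage points or more in HIV envelope trimer. For this enzyme, both direction and size need testing. Split at least two independent harvests, sending one portion over the antibody and the other through nickel resin and size exclusion. Verify the dimer on a native gel, compare the routes at each site, and base the survey on the tag-purified material.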